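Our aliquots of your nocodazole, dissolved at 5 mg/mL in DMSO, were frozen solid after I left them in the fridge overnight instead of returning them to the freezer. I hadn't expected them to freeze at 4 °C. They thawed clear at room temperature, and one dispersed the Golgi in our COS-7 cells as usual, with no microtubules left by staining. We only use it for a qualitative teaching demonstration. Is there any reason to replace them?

No, there is no reason to replace them. DMSO freezes at about 18.5 °C, so solid aliquots are normal in the fridge, and a night at 4 °C will not harm nocodazole. They thawed clear, and the dispersed Golgi and loss of microtubules in your COS-7 cells show that the stock works.

Return them to −20 °C, tightly capped and protected from light. Let each tube reach room temperature before opening, since DMSO absorbs moisture and water makes nocodazole less soluble. If you ever see crystals after thawing, warm the tube briefly to 37 °C and vortex until clear before diluting it into warm medium.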